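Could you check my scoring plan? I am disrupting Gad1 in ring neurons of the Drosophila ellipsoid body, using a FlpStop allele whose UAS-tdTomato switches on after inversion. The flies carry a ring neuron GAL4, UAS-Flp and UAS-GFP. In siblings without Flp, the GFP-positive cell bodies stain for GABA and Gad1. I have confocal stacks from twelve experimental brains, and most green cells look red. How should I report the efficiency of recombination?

Your ring neurons stain for Gad1, the very gene that carries the cassette. That makes an ordinary count of red cells appropriate.

A reporter inside an endogenous gene can stay dark despite GAL4 and Flp, apparently when the cell keeps that locus silent. You would worry about this if you put the same Gad1 allele into cholinergic neurons. Your cells use the locus, and the reporter is visibly working in them, so you can go straight to scoring.

1. Image the siblings without Flp at the same settings as the experimental brains. Use them to set the red threshold and to check that the cassette gives no appreciable signal before inversion.
2. Outline the ring neuron cell bodies in the green channel with the red channel hidden. This keeps bright red cells from attracting your attention and biasing the sample. Follow each cell through the stack so that you count it once.
3. Reveal the red channel and score every outlined cell against the same threshold.
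4. For each brain, divide the number of cells that are both green and red by the number of green cells.
5. Plot all twelve fractions and give their mean and a confidence interval, treating the brain as the replicate. State the age of the flies and the rearing temperature.

Working combinations commonly label about 70 to 95 percent of the driver's cells, so a minority of green-only cells is no reason to troubleshoot. Describe your figure as the labelled fraction and as a lower bound on inversion, since a recently inverted cell may not yet have made enough tdTomato to detect.

You do not need extra crosses to a pan-neuronal driver or PCR on sorted cells for this purpose. The stacks you already have will answer the question.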